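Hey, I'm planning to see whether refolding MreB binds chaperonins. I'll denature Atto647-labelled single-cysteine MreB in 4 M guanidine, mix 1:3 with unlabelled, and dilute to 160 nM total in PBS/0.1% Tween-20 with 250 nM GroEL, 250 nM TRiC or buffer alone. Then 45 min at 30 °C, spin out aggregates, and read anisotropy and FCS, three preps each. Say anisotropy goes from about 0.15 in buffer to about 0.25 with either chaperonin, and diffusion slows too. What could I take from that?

Higher anisotropy means the dye is rotating less freely, and slower diffusion means it is travelling with something bigger, so the two readings support each other. MreB is roughly 37 kDa and the chaperonins are roughly 800 to 1,000 kDa, so full binding should lengthen the diffusion time about threefold. The spin removes large aggregates, and leftovers would show as bright spikes in the FCS traces.

Could any added protein do this? It would have to capture a good share of the MreB at just 250 nM, which takes roughly micromolar affinity or better, in 0.1% Tween. Casual stickiness is generally much weaker, and about 0.2 mg/mL of protein is far too little to change viscosity or cause crowding. Gripping exposed hydrophobic surfaces that tightly is what chaperonins do, and with no ATP present they should hold on.

You could conclude that refolding MreB binds both GroEL and TRiC, forming soluble complexes. Whether they go on to fold it is a separate experiment with ATP.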